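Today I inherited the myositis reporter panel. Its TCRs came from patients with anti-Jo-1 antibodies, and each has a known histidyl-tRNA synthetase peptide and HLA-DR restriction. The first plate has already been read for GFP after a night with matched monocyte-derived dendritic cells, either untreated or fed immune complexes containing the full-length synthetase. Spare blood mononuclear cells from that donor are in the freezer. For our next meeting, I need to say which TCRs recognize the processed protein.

I cannot treat untreated dendritic cells as antigen-free, because they make this synthetase. A genuine responder might already be firing on them, and demanding a fold increase would lose it. My next plate needs untreated cells with DR blockade and with isotype, both at 10 µg/mL. If blockade alone lowers a high baseline, I will keep that TCR, though its peptide there remains unproven. I will also thaw the mononuclear cells and use 300,000 per 50,000 reporters, with and without complexes. Their baseline may be low enough to reveal dependence on added protein.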